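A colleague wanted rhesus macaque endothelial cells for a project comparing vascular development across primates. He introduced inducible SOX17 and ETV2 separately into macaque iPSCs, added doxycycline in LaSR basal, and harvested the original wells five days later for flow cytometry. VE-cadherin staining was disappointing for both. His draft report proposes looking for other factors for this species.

These cells were never passaged during induction and saw only one base medium. In human cells, skipping replating can cost SOX17 about nine tenths of its VE-cadherin score, while using LaSR basal instead of plain DMEM/F12 can cost ETV2 two thirds of its conversion.

Whether macaque cells behave similarly needs checking before he blames the species. He should induce both factors in those two media and mTeSR, comparing untouched wells with cells replated on day 2 at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline.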